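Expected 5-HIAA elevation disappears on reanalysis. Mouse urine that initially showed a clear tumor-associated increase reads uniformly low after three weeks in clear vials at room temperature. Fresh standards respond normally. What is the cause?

The 5-HIAA has almost certainly degraded in storage. It oxidizes readily, light speeds the loss, and bacteria growing in unpreserved urine raise the pH and make it less stable still. Three weeks on the bench can take both groups down to the floor and erase the difference. Fresh standards show only that the instrument works, so your original result is the more credible one.

The less likely alternative is that aged urine is interfering with extraction or suppressing the signal. To check, spike a known amount of 5-HIAA into an old sample and a fresh one, and run both immediately alongside unspiked portions. Normal recovery in the old urine points to loss during storage. Poor recovery calls for dilution or solid-phase cleanup, with a labeled internal standard if you use LC-MS. If any aliquots were frozen at collection, run those too, as they should still show the increase.

Acidifying or freezing the old vials now won't restore them, and the loss is too variable to correct for. For the next collection:

1. Collect into chilled amber or foil-wrapped tubes, keeping feces and food out.
2. Acidify promptly to about pH 3 to 4. Start with 10 to 20 µL of glacial acetic acid per mL and check with pH paper.
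3. Spin out debris and freeze single-use aliquots at -80 °C, including one for creatinine.
4. Thaw on ice, keep the autosampler near 4 °C, and interleave tumor and control samples.
5. Store aliquots of pooled urine with the samples and run one in each batch to reveal any drift.

Exclude the reanalysis as a documented storage failure, and keep the first measurements if those samples were run promptly and passed quality control. If the mice are still alive, a new collection is the best confirmation. Otherwise, 5-HIAA in frozen plasma or serotonin in frozen tumor can support the finding.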